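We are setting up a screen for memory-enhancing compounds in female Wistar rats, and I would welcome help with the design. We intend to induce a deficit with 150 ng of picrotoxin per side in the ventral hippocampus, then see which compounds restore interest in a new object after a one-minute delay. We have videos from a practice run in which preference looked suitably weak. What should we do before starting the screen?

Establish first that the deficit occurs without seizure signs or reduced sampling. Although published as subconvulsive, your dose can produce wet dog shakes in most rats, occasional full seizures and less sample exploration, even without aversive stress. A compound that merely suppressed seizures could therefore look like a memory enhancer. The evidence comes from male Lister hooded rats in one laboratory, results elsewhere are mixed, and seizures are not proven to cause the deficit, so check in your Wistars.

1. Rescore the practice videos for shakes, facial twitching, wild running, clonic movements and loss of posture.
2. Pilot the dose and reduce it if signs appear. Even 100 ng may leave most animals shaking.
3. Observe each rat from infusion to the end of testing. Signs tend to start within 5–30 minutes, just when the task runs. Only electrophysiology can exclude nonconvulsive seizures.
4. Fix exclusions beforehand, including convulsions and under 5 seconds of exploration in either phase. Report signs for every infused rat, and check whether poor scores accompany milder signs in those retained.
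5. Compare sampling time and line crossings across treatments. About 30 seconds suggests adequate exposure, but reaching it does not cancel a treatment difference.
6. Compare treatments directly on (novel − familiar)/(novel + familiar). Test the treatment-by-object interaction on raw times, then each object. Increased familiar exploration points to forgetting, while decreased novel exploration may reflect changed salience or novelty processing.
7. Add counterbalanced muscimol sessions, piloting 250 ng because 500 ng can have nonspecific effects. A short delay does not guarantee hippocampal independence, since dorsal inactivation can impair performance at one minute. If only ventral disinhibition impairs it, suspect disruption of connected regions.

If signs or unequal sampling persist, describe the model as impaired novelty preference with those confounds, and do not count a rescue as proof of better memory.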